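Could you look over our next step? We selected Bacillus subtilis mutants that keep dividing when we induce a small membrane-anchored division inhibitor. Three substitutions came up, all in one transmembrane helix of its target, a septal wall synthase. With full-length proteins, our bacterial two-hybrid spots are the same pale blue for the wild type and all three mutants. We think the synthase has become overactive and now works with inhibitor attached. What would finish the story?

First find out whether the inhibitor still reaches the septum. A helix substitution can abolish recruitment in Bacillus while leaving those spots just as blue, possibly because overexpression or extra contacts sustain the signal. Evidence on how often this happens is thin, so test your own alleles.

1. Put each substitution at the native locus, leaving no wild-type synthase to recruit inhibitor.
2. Image fluorescent inhibitor with an independent division marker, and count the fraction of marked rings containing inhibitor. Blot to confirm that the fusion is intact and similarly abundant across strains.
3. Use truncations to find a stable segment that reaches wild-type septa by itself. It need not block division.
4. Repeat the two-hybrid assay with that segment against every target, running the full-length inhibitor alongside. Confirm by co-immunoprecipitation from Bacillus, normalizing recovery to wild type across biological replicates.
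5. Measure cell length without inhibitor, since hyperactive mutants are typically short.

Diffuse inhibitor despite intact rings, weaker segment binding and normal length support impaired recruitment. Pursue your overactive synthase model if recruitment persists or the cells are short.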